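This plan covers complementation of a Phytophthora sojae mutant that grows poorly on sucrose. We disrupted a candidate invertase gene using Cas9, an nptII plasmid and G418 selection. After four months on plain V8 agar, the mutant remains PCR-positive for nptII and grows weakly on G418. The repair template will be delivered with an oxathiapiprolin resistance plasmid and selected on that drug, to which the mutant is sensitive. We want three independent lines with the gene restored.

Select on oxathiapiprolin as planned, alongside protoplasts given no plasmid. Require that this control regenerates well without drug and gives no colonies with it.

Weak growth on G418 would matter if G418 were the second selection too. A partly silenced nptII copy lets cells survive without taking up new DNA, so a recipient for that purpose must have lost both resistance and detectable transcript. Here the second drug is oxathiapiprolin, against which nptII gives no protection. The mutant can therefore be used now, without further subculture or an nptII transcript assay.

Include synonymous changes at the original guide sites in the repair template, since Cas9 and the guide may persist. If the control is clean, treat resistant colonies as probable transformants, purify them through single zoospores and genotype the locus.

Compare invertase transcript with wild type under conditions in which it is normally expressed, because correct insertion does not guarantee expression. Then measure growth on sucrose in three expressing lines, the mutant and wild type.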